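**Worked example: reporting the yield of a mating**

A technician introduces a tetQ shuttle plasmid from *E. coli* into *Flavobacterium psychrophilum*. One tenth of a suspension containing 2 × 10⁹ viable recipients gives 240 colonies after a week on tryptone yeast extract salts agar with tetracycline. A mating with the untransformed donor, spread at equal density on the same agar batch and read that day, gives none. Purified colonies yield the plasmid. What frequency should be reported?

Colony counts measure transfer only when recipients lacking the plasmid fail to grow. Tetracycline sometimes lets hundreds of *F. psychrophilum* colonies through by days 6–7, and a gentamicin marker is then the better choice. Such background also appears when the donor carries no plasmid. Here that mating stayed blank for the full week, and the extractions confirm carriage, so the selection is working. Keep tetracycline and divide colonies by recipients plated: 240/(0.1 × 2 × 10⁹) gives 1.2 × 10⁻⁶ transconjugants per recipient.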